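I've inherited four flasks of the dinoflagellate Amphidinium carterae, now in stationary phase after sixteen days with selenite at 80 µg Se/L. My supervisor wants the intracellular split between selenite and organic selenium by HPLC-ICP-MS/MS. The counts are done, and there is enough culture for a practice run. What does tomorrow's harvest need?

Anything stuck outside these cells will end up in my extract, and salt water alone may leave enough selenite to exaggerate the inorganic share. I'll therefore add 25 mM sodium phosphate to chilled 0.6 M NaCl with 2.4 mM NaHCO₃, pH 7.5, for all three centrifuge washes. That should strip more selenite at little cost to organic selenium.

My practice run will cross one to three washes with phosphate present or absent. The extracts decide it, since bound selenite may never reach a rinse. Per cell, I want selenite bottoming out and organic peaks unchanged.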